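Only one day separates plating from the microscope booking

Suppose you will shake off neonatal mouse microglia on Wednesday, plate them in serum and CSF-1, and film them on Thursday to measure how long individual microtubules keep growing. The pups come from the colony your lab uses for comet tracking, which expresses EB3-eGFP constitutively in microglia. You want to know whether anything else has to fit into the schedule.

Keep Thursday's booking and film as usual. Timing becomes an issue when a reporter has to be introduced into these cultures, because people often assume that AAV requires a specialized capsid and most of a week. Single-stranded AAV-DJ gives trackable comets there in two days, although labs' results differ and those using it should check their first run. Your microglia inherit their reporter and are already making it, so there is nothing to deliver or wait for. Plate on Wednesday and record the next day with your normal settings.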